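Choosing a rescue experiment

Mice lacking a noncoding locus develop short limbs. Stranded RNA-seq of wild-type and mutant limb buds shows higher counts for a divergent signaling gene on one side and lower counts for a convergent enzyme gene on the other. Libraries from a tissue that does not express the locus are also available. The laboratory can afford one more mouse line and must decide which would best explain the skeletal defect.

Most investigators would first supply the noncoding RNA from a transgene, assuming that both neighbors have lost their regulator. Yet a deletion also removes termination signals from both strands. Surviving promoters can then drive RNA into the neighbors, inflating counts on the same strand and possibly suppressing a gene on the opposite strand. Even a divergent gene can be reached by an unannotated antisense RNA. A transgene would leave these extensions in place, so examine the existing reads before choosing.

1. Display uniquely mapped limb bud coverage through both neighbors, separately for each strand and genotype, on a scale that exposes low intergenic signal. This is the decisive step.
2. Mark where wild-type transcripts actually begin and end. Search upstream of annotated starts and near CpG islands. Flag each RNA whose promoter survives but whose end is deleted.
3. Trace these RNAs beyond the mutant junction, noting whether they fade to background before the next gene.
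4. Count each strand in two windows shared by the alleles: promoter to first breakpoint, and second breakpoint to neighbor. Test counts between genotypes. Calculate abundance as reads / (window kilobases × millions of mapped reads), and compare it with the signaling gene's gain in the same units.
5. Assemble mutant reads de novo to seek transcripts linking junction and neighbor, and confirm them by strand-specific RT-PCR or long reads. Such RNA may produce no signaling protein.
6. Inspect the nonexpressing tissue. Extensions should follow their promoter's activity, whereas other changes may reflect DNA effects, dissection, staging or linked variants.

If extensions appear, a line with termination restored tests whether they cause the changes. Until then, normal function remains unresolved. If adequate coverage reveals none, the transgene becomes a reasonable way to help distinguish the RNA's role from those of its transcription and DNA. The frequency and usual size of this artifact are not established, so the allele's own coverage must guide the choice.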